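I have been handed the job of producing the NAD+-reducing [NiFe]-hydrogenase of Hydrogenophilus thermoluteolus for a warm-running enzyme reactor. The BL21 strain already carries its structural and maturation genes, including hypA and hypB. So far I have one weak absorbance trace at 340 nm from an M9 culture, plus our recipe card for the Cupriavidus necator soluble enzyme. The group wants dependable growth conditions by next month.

I should run a nickel series spanning 1 to at least 100 µM before trusting that card. Even the two Cupriavidus enzymes disagree. The soluble one, autoinduced in M9, is satisfied by 1 µM without any permease, and does no better or does worse at 25–100 µM. The regulatory one, induced with IPTG, can respond up to 100 µM with a permease present. With the cause unknown, I cannot predict where mine belongs.

First I will estimate demand by dividing yield in mg/L by mass in kDa. Assuming 17 mg/L and roughly 170 kDa, with one nickel per complex, that is 0.1 µM. Uptake is incomplete, so this is only a floor.

Next I will verify the plasmids. For the Cupriavidus soluble enzyme, more nickel only partly replaces HypA and HypB, and it does not deliver the two- to threefold boost of HoxN1. If I add that permease later, I will titrate again.

Then I will set up triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. My starting medium will be M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin. I will grow at 22–25°C, log density, and sample several times around 36–40 hours in case the complex deteriorates.

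I will break cells under argon with 50 mM succinate and follow H2-dependent NAD+ reduction at one fixed temperature suited to this enzyme, priming with 5 µM NADH. U/mg equals (ΔA340 per minute × assay mL)/(6.22 × path in cm × mg protein).

The lowest dose reaching maximum specific activity goes on the new card. If everything is weak, I will revisit induction, harvest and lysis. These expectations come from other enzymes and inconsistent results across labs, so my own curve gets the final say.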